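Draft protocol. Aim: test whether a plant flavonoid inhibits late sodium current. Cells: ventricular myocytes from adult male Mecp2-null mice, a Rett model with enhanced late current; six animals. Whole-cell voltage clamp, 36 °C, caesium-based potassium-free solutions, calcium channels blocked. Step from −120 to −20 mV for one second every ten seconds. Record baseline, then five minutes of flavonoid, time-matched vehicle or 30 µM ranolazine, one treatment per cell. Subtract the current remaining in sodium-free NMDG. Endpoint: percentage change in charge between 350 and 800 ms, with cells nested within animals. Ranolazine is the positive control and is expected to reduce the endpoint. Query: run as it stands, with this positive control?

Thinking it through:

My first concern is whether ranolazine can work under this pulse protocol. Its block depends on channel state and use, and ten-second intervals at −120 mV favour recovery. However, 30 µM is well above the usual half-blocking concentration for late current, and the measurement starts 350 ms into the depolarization, giving it time to bind. I expect a clear, possibly partial, reduction. I know of no reason why losing Mecp2, a transcriptional regulator, would remove the drug's binding site.

Next I wonder what the myocyte does to its own conditions over five minutes. Enhanced late current brings sodium in, and potassium-free solution reduces pumping, so sodium could accumulate and shrink the driving force. But the pulses are infrequent and the pipette continuously dialyses the cell. Any remaining drift, including rundown or shifting gating at 36 °C, should also appear in the time-matched vehicle group.

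The subtraction is less selective than tetrodotoxin, since NMDG also changes sodium-calcium exchange and background sodium current. With calcium entry blocked, there should be little calcium release to drive the exchanger. A steady background component would mostly dilute the percentage inhibition, and the enlarged late current in these cells makes that less troublesome. Ranolazine's effects on potassium and calcium channels are largely excluded by the solutions.

Finally, one treatment per cell avoids carryover between drugs, and nesting respects the fact that there are six animals. Wild-type cells aren't needed to ask whether the flavonoid inhibits this current.

I would run it as it stands, with 30 µM ranolazine as the positive control, and I am fairly confident it will reduce the endpoint relative to vehicle.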